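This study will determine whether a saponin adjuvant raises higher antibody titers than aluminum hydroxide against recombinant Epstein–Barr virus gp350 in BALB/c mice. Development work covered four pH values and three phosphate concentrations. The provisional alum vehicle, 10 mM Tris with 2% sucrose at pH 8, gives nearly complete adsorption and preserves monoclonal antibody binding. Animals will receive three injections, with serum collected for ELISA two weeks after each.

The primary comparison will use an alum formulation selected by antibody response from candidates that include near-physiological salt. Adsorption cannot qualify the provisional vehicle, because low-salt alum may bind well yet immunize weakly, which would inflate the saponin's advantage.

1. We will report final ionic strength as I = ½Σcz², where c is each ion's concentration and z is its charge, allowing for the adjuvant stock's volume and composition. The provisional vehicle supplies about 5 mM, against roughly 150 mM for physiological saline.

2. The default benchmark will contain final concentrations of 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. The other candidates will be PBS and the default without NaCl. If resources permit only one, we will retain the default.

3. Adsorption and conformational epitopes will be measured in every final buffer. Phosphate competes for the adjuvant surface, but 70–80% adsorption will not exclude a candidate. Very poor binding or protein precipitation will prompt reformulation.

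4. Mixing and holding times will be identical throughout. Particle size will serve only as a check on batch consistency.

5. Each candidate will be tested with 0.05, 0.5 and 5 µg of gp350 at a fixed aluminum dose. We will select the benchmark by geometric mean IgG titer across doses, supported by a receptor-blocking assay. Percentage adsorption will not enter the ranking.

6. The benchmark will be checked against gp350 alone. Saponin-to-alum titer ratios and confidence intervals will be reported at matched antigen doses after every injection, because parity after two injections need not persist after three.

Direct support for adding salt is limited to one other antigen in one mouse strain, so 140 mM is a starting value. The contrast between our two Tris formulations, which differ only in NaCl, will show whether it matters for gp350.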